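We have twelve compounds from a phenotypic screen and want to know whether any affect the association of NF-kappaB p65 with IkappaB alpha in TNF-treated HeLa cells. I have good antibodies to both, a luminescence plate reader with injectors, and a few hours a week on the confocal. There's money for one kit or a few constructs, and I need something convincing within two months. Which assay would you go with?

I'd use NanoBiT, which gives live-cell association kinetics on your reader. Budget for substrate and tagged p65 and IkappaB alpha, test a few tag orientations, and keep expression low.

In white 96-well plates at 37 °C, pretreat for an hour, inject TNF to 10 ng/ml and read every two minutes for 90 minutes. Establish the drop with TNF alone first, then run each compound with and without TNF to distinguish blocked release from increased resting binding. Include vehicle and an IKK inhibitor such as TPCA-1. Counterscreen with a constitutive NanoBiT pair to catch luciferase inhibition and toxicity.

TNF destroys IkappaB alpha within about 15 to 30 minutes, so anything blocking degradation will look like a stabilizer. Blot its levels alongside, then confirm hits by endogenous co-IP and p65 translocation on the confocal.

If constructs would take over three weeks, buy a proximity ligation kit instead, provided your antibodies work in immunofluorescence and come from different species.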